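Can two different techniques make the same mistake? In fruit flies, silencing a gene and cutting it in body cells can both leave adults immobile, although flies that inherit its complete loss move normally. Possibly each treatment harms them in its own way. Whenever separate shortcomings lead to one outcome, agreement makes weak proof.

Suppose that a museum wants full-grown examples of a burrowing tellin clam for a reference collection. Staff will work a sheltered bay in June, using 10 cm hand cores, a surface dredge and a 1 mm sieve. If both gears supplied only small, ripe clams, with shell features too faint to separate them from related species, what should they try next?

Here too, different tools can fail toward one result, since the cores cover little ground and neither tool goes deep. More stations might merely persuade staff that the species is small and featureless. Among thyasirids, a family of clams common in the deep sea, larger and more distinctive individuals can elude whole surveys, possibly by being buried, rare or patchy. Whether this tellin does so needs testing.

A heap of small, breeding clams doesn't establish full-grown size or shape. Staff should dig large plots well below 10 cm, sieve the layers separately, and match any bigger animals by DNA. A truly small species should show the same size limit there. Until then, labels should give observed and ripe lengths, with "full-grown size and form unconfirmed".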